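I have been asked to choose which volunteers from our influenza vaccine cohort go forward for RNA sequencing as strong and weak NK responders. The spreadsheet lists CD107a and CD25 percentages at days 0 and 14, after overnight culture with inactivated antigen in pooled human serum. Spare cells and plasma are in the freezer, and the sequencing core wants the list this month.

I can't rank on these columns, because pooled IgG already supports both markers, leaving little vaccine change. CD25 also needs type I interferon, but not detectably IL-2.

I'll rerun both visits in intact and protein G-depleted portions of one lot, then rank by control-subtracted IFN-γ, day 14 minus day 0, within cytomegalovirus groups, since seropositive donors gain little.

Antibody responders need their own ranking, using CD107a on identical baseline cells with each visit's plasma, by vaccine type. Intramuscular vaccination can raise it, but laboratories disagree, so I'll pilot both assays before choosing anyone.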